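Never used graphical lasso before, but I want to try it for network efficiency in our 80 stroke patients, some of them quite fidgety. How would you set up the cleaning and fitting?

I'd use about 100 parcels, clean the time series thoroughly, and fit each patient with the same penalty. Graphical lasso estimates sparse partial correlations, so the penalty directly shapes efficiency, and cross-validating it individually can turn differences in data quality into apparent biology.

Preprocess with fMRIPrep, supplying lesion masks and inspecting every registration. Exclude lesioned voxels from parcel averages and tissue masks. In one step, regress 24 motion terms, white matter, CSF, global signal and cosine drifts below 0.008 Hz, censoring frames above about 0.3 mm framewise displacement. Remove the global signal here, since giving it to the lasso as an extra node seems to do nothing for motion. Skip low-pass filtering, which costs degrees of freedom, and require at least five clean minutes. Repeat without global signal regression, which can distort group differences. Stroke can also delay the BOLD response by seconds, so map lags with rapidtide and consider correcting them.

Drop parcels that are more than half lesioned, since empty columns break the fit. Efficiency depends on node count, so use a common set if enough survive. Otherwise, keep all nodes and treat destroyed ones as disconnected after fitting, accepting that efficiency then partly measures damage.

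Z-score the series and run scikit-learn's GraphicalLassoCV on each patient, using contiguous folds and alphas from about 0.01 to 0.5. Refit everyone at the median alpha, raising it if fits don't converge. Convert the precision matrix to partial correlations by dividing each entry by the square root of the product of its two diagonal entries, flipping the sign and zeroing the diagonal. Calculate weighted efficiency on positive edges, with inverse weights as lengths, and repeat at matched densities by adjusting each patient's alpha, from about 5% up to 50% if the fits allow. Graphs at roughly 5 to 25% tend to be the most sensitive to motion, though that may differ in stroke.

Before looking at outcomes, plot efficiency at each density against mean displacement, retained frames and lesion volume, and include these as covariates. Fidgety patients may also be the most impaired, so rerun with equal frame counts and compare whom you excluded. If results swing when you halve or double alpha, switch to Ledoit-Wolf partial correlations, or to Pearson if scans are very short.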